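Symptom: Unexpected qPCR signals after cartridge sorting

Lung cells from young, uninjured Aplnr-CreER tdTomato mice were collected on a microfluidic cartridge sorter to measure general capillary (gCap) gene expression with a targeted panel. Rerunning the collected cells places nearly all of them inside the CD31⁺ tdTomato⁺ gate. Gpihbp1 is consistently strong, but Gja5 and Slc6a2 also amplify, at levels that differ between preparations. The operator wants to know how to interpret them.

Likely cause: The driver itself labels some arterial and venous cells, so any instrument will collect them. Labeled venules also carry Gpihbp1, and reanalysis merely confirms your gating. Arteries and veins, large ones among them, account for a few percent of labeling in sections. Tiny vessels may go uncounted, and the sorted proportion has not been established.

Remedy: Record these samples as gCap-enriched. If carryover could sway your interpretation, test a CD157-negative, Kit-high gate against the original population. Keep it if arterial Gja5 and venous Slc6a2 decline while Aplnr persists, and narrow it until they level off or cells run short.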